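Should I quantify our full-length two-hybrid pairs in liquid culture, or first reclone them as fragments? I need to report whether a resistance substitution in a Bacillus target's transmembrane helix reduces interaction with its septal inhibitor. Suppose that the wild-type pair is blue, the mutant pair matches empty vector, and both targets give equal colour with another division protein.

A missing mutant fusion is unlikely, because it still gives a normal signal with another partner. I do pause at judging binding through whole proteins in a reporter host. For reasons nobody has established, their signal can remain unchanged when a helix substitution eliminates recruitment, inviting a false claim of hyperactivity.

That mistake needs a surviving signal, however, and mine would be down at background. The full-length assay would already be displaying the difference that a fragment is meant to uncover.

I'll keep the existing constructs and measure β-galactosidase in independent cultures, including wild type, mutant, empty vectors and the other partner. If the numbers agree with the plates, I'll report reduced interaction in the two-hybrid assay.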